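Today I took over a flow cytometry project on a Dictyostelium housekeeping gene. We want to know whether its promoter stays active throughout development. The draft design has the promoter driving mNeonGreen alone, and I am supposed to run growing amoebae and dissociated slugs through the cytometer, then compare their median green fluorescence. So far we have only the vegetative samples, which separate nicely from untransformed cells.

I should replace mNeonGreen with Achilles before collecting more samples. Unfused mNeonGreen has an exposed C-terminus and can lose most of its signal by the slug stage, which I would misread as the promoter shutting down. In a fusion I could place a partner after it, but this reporter stands alone. Achilles suits our 488 nm laser and GFP filter.

Since not every lab sees this loss, I will run both reporters with identical vectors, promoters and settings, subtract autofluorescence, and compare their slug-to-vegetative ratios. A much lower mNeonGreen ratio would implicate the fluorophore.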